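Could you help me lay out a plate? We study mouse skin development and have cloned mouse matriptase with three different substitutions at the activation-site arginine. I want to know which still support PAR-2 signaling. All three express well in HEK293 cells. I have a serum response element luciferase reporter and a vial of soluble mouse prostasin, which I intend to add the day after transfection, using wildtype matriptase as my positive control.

Uncleavable matriptase can signal about as well as wildtype when active prostasin is anchored in the same cells, yet remain silent when prostasin arrives in solution. Wildtype responds either way, so your control could pass while functional mutants fail. Supply prostasin by transfection instead.

Seed 250,000 cells per coated well of a 24-well plate. A day later, transfect 100 ng each of full-length prostasin with its anchoring signal, matriptase, HAI-1 and PAR-2, plus 50 ng of firefly and 20 ng of Renilla reporter. Replace the medium at 18 and 48 hours, starve of serum overnight, and measure firefly/Renilla.

Pair every matriptase construct with active prostasin, inactive prostasin and empty vector. Include catalytically dead matriptase, and divide each ratio by the no-matriptase ratio for that prostasin condition.

The evidence for this delivery effect comes from one mutant in overexpressing cells, so check that it carries over to your constructs. Run that mutant, R614Q, as a benchmark. If it fails with active anchored prostasin, fix the assay before scoring your substitutions.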